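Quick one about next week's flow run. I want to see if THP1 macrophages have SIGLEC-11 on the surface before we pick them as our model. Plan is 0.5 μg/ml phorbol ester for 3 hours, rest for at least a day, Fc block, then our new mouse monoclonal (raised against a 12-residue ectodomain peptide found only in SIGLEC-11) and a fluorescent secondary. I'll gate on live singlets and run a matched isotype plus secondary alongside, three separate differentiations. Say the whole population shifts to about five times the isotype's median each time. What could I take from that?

If I imagine this result later proving wrong despite clean controls, I have to look at the antibody's binding site. Live singlet gating deals with dead cells and clumps, while the Fc block and matched isotype address Fc binding and secondary background. None of them shows which protein the antibody recognises.

My first suspect would be SIGLEC-16, whose outer domains are almost identical to those of SIGLEC-11. That would worry me with an antibody raised against the whole ectodomain, but yours was raised against a peptide found only in SIGLEC-11. To give a false positive, it would have to tolerate the sequence differences, and the cells would have to display enough SIGLEC-16 to explain essentially the whole shift. SIGLEC16 is also commonly inactivated by a deletion in humans, although I would not assume your line's genotype. I think this explanation is unlikely, unless the peptide turns out to differ by only a single residue.

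I also wonder whether an antipeptide antibody could miss the folded receptor and bind something unrelated. Missing the native protein is common, but it usually gives no staining. A misleading positive needs an additional, reasonably abundant surface target. That is possible for any new clone, but nothing here points to it, and SIGLEC-11 is an expected macrophage protein.

I would take a reproducible fivefold shift as good evidence that your differentiated THP1 cells carry surface SIGLEC-11, and as enough reason to choose them as the model. Movement of the whole population suggests broad expression rather than a small positive subset. It does not give receptor numbers or show that the receptor signals. I would run the experiment as planned, and when you later attribute a function to SIGLEC-11, the knockdown or knockout needed for that can also confirm the staining.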